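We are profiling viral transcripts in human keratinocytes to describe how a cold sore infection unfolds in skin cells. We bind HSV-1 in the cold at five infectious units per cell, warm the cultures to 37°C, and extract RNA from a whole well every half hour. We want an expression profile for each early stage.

Each well averages cells whose stage equals harvest time minus onset time. Onset equals nuclear arrival time plus a subsequent delay, so, assuming independence, Var(onset) = Var(arrival) + Var(delay). Synchronizing entry shrinks only the first term, yet much variation apparently lies in the second.

Therefore, change the conditions of expression. Most importantly, shift cold-bound cells rapidly to 39°C and hold them there, with matched mocks. Also use about 20 infectious units per cell, which brings typical onset closer to the earliest. Support comes mainly from a heat-responsive reporter in Vero cells, so compare a native gene's onset spread at both temperatures in keratinocytes.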